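Glancing at stained hybrid fruit fly ovaries, you could badly overestimate germ cell loss. A standard antibody detects the marker Vasa from one parent species, while young germ cells may display only the other parent's version. The remedy is an antibody tested on both, because a detector proven on one variant may be blind to another.

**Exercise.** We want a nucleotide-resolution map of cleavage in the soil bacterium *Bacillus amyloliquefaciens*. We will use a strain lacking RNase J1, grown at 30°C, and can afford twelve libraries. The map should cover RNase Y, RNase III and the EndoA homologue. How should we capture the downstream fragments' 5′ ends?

**Solution.** One survey must cover several chemically different products, so a capture step suited to some could erase the others. Standard adapter ligation behaves like the one-species antibody. It accepts the monophosphates left by RNases Y and III, but rejects the hydroxyls expected from EndoA, whose true sites would be lost.

They might also be replaced by false ones. In *B. subtilis* without J1, an unidentified activity clips two nucleotides from hydroxyl ends, sometimes repeatedly, leaving monophosphates. Peaks then appear at the third nucleotide after the cut. A relative may do this too, but don't assume the offset.

Use end-enriched sequencing with cDNA circularization, which ignores phosphorylation, and make monophosphate libraries from the same RNA. Where circularization alone shows an end, with a ligatable peak just downstream, suspect trimming and take the upstream end as the candidate cut.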